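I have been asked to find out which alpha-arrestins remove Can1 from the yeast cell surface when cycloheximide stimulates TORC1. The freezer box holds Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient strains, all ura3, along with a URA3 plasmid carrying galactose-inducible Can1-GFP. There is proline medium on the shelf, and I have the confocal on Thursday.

The medium is my main decision. Proline tempts me because it keeps TORC1 low, but there cycloheximide internalises Can1 even without Art1, Bul1 and Bul2, so I could wrongly dismiss all three. That behaviour is unexplained and rests on limited data, which a parallel proline culture would let me check.

I will use minimal medium at pH 6.1 with 10 mM ammonium sulfate as the only nitrogen source. Cycloheximide still raises TORC1 activity from there. Arginine stays out because its transport exposes the Art1 site, and so do lysine and histidine, which may act similarly. The plasmid covers the auxotrophy.

After galactose induction, I will give 3% glucose for an hour, then 50 µg/mL cycloheximide for three hours. Two concentric ellipses per cell will give me mean membrane intensity divided by mean internal intensity. Relative to untreated cells, I expect this to fall in wild type and art1Δ, but hardly at all without Bul1/2.

If proline becomes compulsory, I will stimulate with ammonium instead, using ypt6Δ strains to stop Can1 recycling.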